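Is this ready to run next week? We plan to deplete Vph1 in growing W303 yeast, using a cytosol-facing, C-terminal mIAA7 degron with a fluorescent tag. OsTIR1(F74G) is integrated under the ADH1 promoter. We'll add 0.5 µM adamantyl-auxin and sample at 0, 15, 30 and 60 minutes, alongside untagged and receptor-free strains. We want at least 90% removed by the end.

With one expression level chosen and no comparison, I'd ask whether it lies beyond the point where more becomes counterproductive. That takes a large surplus. Receptor made from the very strong TDH3 promoter can increase degradation in untreated cells and yet leave more target in treated ones.

Your promoter, however, is the moderate ADH1, and your strain, tag and dose are conditions under which it works well. It supplies enough receptor even for a protein as abundant as Vph1.

Run the plan as written, subtracting the untagged background as usual. Expect about 90% depletion at 30 minutes and over 95% at 60.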